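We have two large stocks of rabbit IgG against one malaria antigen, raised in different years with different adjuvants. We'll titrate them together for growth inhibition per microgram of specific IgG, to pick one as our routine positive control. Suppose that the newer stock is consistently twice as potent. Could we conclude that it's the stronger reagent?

Best answer: Each stock comes from its own cohort, and results from one cohort often fail to carry to the next. In lifespan research, a treatment can appear to slow aging in one batch of mice but not another. Similarly, identically vaccinated rabbit cohorts can differ two- to threefold in antibody potency, so crediting the adjuvant would require groups immunized concurrently.

That only matters when you generalize from the samples to the vaccine, and you're choosing between the stocks themselves. A cohort effect may well explain the difference, but the extra potency is in the tube either way. So yes: pick the newer stock, aliquot it, and set its working concentration from your titration.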